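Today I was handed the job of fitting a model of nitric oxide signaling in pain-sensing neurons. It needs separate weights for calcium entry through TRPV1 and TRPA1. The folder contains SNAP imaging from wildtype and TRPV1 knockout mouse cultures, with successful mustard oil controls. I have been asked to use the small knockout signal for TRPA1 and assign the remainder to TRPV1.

My TRPA1 weight would come entirely from cells that never had TRPV1. Such cells can lose nearly all TRPA1 responsiveness to SNAP despite passing mustard oil controls, so subtraction could inflate TRPV1's weight. Acute blockade mostly preserves it. I'll request a pilot comparing knockouts with wildtype cells under 1 µM BCTC, scoring amplitudes and counts. If they disagree, I'll fit to blockade and test knockout rescue (100 µM forskolin, 50 µM m-3M3FBS, ten minutes). I need that check because evidence is scant, labs disagree, and lidocaine and hemin escape this collapse.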